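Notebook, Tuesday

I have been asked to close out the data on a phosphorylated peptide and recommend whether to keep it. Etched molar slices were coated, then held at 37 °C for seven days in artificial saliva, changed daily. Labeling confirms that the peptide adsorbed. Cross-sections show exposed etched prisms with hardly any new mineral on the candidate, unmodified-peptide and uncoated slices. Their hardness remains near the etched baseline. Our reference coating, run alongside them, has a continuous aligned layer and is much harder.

The obvious move is to compare the candidate with its controls and call it inactive. Is there any reason to hold back?

I would hesitate if the slices had sat in strongly supersaturated buffer and all emerged under disordered mineral. Spontaneous precipitation can probably overwhelm a capable template under those conditions, and I would want about six days in a gentler medium before deciding. These slices, though, already had a week in artificial saliva. The negative controls are almost bare, so there is no indiscriminate deposit concealing an effect. The reference also shows that the medium and duration allowed ordered growth.

I will therefore do the ordinary analysis. For each slice, I will average the indents and compute recovery as (treated − etched)/(sound − etched). I will report the candidate's difference from each control with a confidence interval, accounting for slices cut from the same tooth, and attach representative cross-sections.

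My recommendation is to drop this candidate. It binds, but it gives no detectable repair under these conditions. I see no need to repeat the run in another medium.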